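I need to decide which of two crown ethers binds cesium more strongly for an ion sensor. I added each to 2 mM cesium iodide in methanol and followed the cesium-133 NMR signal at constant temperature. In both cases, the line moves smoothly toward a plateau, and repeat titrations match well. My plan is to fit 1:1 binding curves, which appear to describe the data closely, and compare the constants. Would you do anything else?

You are observing cesium itself, which supplies one resonance and the same probe for both ethers. Probe choice can upset rankings when several protons on a molecule give different apparent affinities, but your measurement presents no such choice.

Proceed with your plan. Fit δ = δ₀ + Δδmax·[S − √(S² − 4PL)]/(2P), taking P as total cesium, L as total ether and S as P + L + Kd. Estimate uncertainty from the repeats, and select the ether with the lower Kd if the difference exceeds that uncertainty.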